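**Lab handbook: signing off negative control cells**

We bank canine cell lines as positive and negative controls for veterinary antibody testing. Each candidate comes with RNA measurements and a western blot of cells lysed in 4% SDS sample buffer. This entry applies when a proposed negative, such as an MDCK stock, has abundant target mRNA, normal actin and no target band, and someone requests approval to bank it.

1. **Hold approval until extraction is tested.** SDS alone may miss low expression, and actin does not report target recovery. A falsely negative control makes good antibodies look nonspecific.
2. **Make sample buffer with and without 300 mM NaCl.** Use 0.6 mL of 5 M stock per 10 mL final volume. Never substitute KCl, because SDS will precipitate.
3. **Lyse equal pellets in each buffer, including a known expresser.** Match volumes, sonication and heating so that only salt differs. This pairing matters because salt's benefit rests on qualitative experience with RGC-32 alone.
4. **Blot equal cell equivalents together.** Normalize entire unsaturated bands to actin, since salt can alter lane shape.
5. **Repeat any gain and verify it by knockdown.** A specific band disqualifies the negative control. Whenever salt helps, use it throughout, including for any later work on synthesis or degradation.
6. **If nothing changes, keep the standard buffer.** Label the stock "target undetectable under tested conditions," because neither extraction proves absence.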